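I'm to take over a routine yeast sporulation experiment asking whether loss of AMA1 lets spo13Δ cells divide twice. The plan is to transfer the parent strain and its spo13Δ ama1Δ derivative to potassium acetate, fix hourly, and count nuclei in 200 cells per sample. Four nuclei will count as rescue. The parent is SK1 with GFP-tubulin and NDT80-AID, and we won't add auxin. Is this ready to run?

Reading through the genotype, I stop at the fusion kept for some other experiment, because it sits on a regulator of the gene we're deleting. A fusion can leave a cell with much less of a protein. The parent may have plenty to spare, but that tells me nothing about a mutant whose controls are already unbalanced.

Ndt80 switches on Ama1, and Ama1 promotes Ndt80's destruction, so our double mutant is really a triple mutant within one circuit. I should expect plenty of four-nucleate cells, and the plan would put them all down to losing AMA1. Yet with ordinary Ndt80, that double mutant divides only once.

So it isn't ready. The degron needs neither auxin nor TIR1 to bring Ndt80 down to about a tenth. That leaves the parent nearly normal but lets roughly half of spo13Δ cells divide twice, which is why using one parent throughout doesn't protect me.

I'll add tagged spo13Δ and untagged spo13Δ ama1Δ first, then complete all four genotypes in both backgrounds. I'll compare uninduced Ndt80 levels at matched stages with anti-Ndt80, since an anti-tag antibody would miss the reference. Using independent cultures, I'll subtract the spo13Δ rescued fraction from the double's within each background. Any gain seen only in tagged cells goes in the report as a joint effect.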